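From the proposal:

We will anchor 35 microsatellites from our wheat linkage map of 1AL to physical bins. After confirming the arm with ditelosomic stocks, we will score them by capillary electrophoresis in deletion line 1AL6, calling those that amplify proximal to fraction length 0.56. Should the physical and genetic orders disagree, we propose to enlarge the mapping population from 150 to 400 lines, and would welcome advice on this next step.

Reviewer's comment:

The fallback questions the linkage map, while treating the loss in a single stock as complete. Established stocks often keep remnants of what they are said to lack, and the effects are charged to the experiment. E. coli K-12, for example, makes no O-antigen sugar, yet its remaining O-antigen genes can badly hinder the attachment of foreign sugars to proteins, so that a sound pathway looks poor.

Here the remnant would be distal DNA, and the wrongly accused party would be the map. Distal markers would be called proximal, suggesting mapping errors or an inversion, and another 250 lines could not remove the conflict.

This is a known problem with 1AL6. It retains some markers that are missing from 1AL3, although 1AL3 keeps more of the arm. Translocation is suspected but unconfirmed. Before enlarging the population, and preferably from the outset, score all 35 on 1AL1 (0.17) and 1AL3 (0.61). Verify nested losses, including several known distal markers, and assign bins from those two lines. Label any marker supported only by a 1AL6 band "bin unresolved". Then compare with the linkage map again, expecting broad rather than perfect agreement.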